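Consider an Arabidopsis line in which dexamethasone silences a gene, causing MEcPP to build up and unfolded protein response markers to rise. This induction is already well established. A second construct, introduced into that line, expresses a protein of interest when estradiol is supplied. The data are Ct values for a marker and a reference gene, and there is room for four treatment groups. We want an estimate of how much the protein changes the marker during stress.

Let y be mean Ct(reference) − Ct(marker). Under dexamethasone, adding estradiol shifts y in the double line by Δdouble = T + E, where T comes from the transgene and E from estradiol itself.

We cannot assume E = 0, because estradiol can dampen these markers without its target construct, even with silencing and MEcPP intact. That effect is sparsely documented, so it needs measuring.

The dexamethasone-treated parent has T = 0, giving Δparent = E. If E is shared, T = Δdouble − Δparent, the genotype × estradiol interaction in log2 units.

Unstressed groups appear nowhere in this equation. The parent receiving both inducers therefore takes priority over them.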